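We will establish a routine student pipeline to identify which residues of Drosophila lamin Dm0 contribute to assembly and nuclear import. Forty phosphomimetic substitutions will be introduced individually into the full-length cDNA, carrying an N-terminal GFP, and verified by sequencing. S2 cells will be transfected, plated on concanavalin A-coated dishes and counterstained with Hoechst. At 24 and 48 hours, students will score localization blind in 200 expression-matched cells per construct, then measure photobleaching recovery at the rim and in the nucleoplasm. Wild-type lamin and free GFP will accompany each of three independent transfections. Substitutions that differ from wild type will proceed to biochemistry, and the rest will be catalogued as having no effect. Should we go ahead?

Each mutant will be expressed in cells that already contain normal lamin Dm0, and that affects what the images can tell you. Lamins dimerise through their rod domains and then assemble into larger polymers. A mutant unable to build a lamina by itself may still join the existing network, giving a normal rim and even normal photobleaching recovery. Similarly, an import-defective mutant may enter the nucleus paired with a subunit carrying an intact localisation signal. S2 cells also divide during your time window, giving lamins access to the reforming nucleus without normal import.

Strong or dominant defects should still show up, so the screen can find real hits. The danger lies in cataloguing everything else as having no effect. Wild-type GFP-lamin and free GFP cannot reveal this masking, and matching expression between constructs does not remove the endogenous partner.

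Would removing that partner be enough, or does the construct carry its own means of reaching the rim? Full-length Dm0 with an N-terminal tag retains its CaaX motif and will be farnesylated. This lipid attaches it to membranes whether or not it polymerises, so even without normal lamin, a defective mutant could stay at the envelope and recover slowly after bleaching. Both readouts share that bias, and their agreement confirms little. I cannot predict how many mutants it would hide, but every construct carries the anchor, so I would address it first.

Go ahead with two changes. Test wild type and every substitution both with intact CaaX and with its cysteine changed to serine, comparing within each background and advancing any that differ in either. Then label the remainder “no defect detected”, which allows for any rescue by endogenous lamin.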